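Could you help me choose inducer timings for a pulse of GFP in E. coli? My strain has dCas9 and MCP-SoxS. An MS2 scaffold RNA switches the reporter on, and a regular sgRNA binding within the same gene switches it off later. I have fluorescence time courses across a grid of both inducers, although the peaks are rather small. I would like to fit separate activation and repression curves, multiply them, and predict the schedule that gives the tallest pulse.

Such curves arise from two guides sharing dCas9. Plain sgRNA apparently wins that contest, so even leak can flatten your peaks, and independent fits would misattribute the loss.

Before fitting, give the repressor the activator's MS2 scaffold. Bound downstream of the promoter, it still represses despite recruiting SoxS. Keep expression moderate and leak low.

Findings differ among laboratories, so confirm repression and check that inducing a targetless version leaves activation unchanged. If activation drops, lower that guide's expression. Then collect fresh time courses and fit those.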